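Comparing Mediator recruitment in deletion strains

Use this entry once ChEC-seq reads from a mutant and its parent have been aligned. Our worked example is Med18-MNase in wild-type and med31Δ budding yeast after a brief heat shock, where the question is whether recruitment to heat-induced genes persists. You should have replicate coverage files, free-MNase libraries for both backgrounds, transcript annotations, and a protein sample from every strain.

1. Compare both constructs across genotypes by western, and overlay depth-scaled control coverage. A deletion can change free MNase's own production and cleavage, so dividing by it can invent binding differences that scaling leaves behind. If either comparison differs, continue below.
2. Total each gene's signal over the 500 bp upstream of its transcription start, following gene orientation (U), and the 500 bp centered on its transcription end (T). Always take both from the same library. This is the essential step, because the open, unbound end records background under identical digestion.
3. Express both as counts per million and average agreeing replicates. Exclude T values too low to reproduce, since they destabilize ratios.
4. Compute E = log2(U/T) and D = E(mutant) − E(parent) to measure the change in enrichment over background.
5. Show free MNase's E beside the fusion's, neither dividing nor subtracting, to avoid importing its bias. Require low, similar control values, with the parental fusion clearly higher.
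6. Interpret gene sets and verify key findings by ChIP, because evidence for this procedure is limited and single-gene calls are unvalidated. Lower signal from a less abundant fusion remains inconclusive.
7. Abandon the ratio if the protein binds gene ends or the deletion selectively changes their accessibility, since T then stops representing background.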